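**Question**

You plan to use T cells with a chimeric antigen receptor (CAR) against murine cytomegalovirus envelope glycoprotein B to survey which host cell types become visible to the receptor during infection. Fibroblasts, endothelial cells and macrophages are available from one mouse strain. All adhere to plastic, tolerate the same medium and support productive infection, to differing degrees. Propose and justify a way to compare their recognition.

**Model answer**

The cultures will differ in what they release as well as in what their cells display. Any measure that combines the two will overestimate the cellular part, and unequal additions can distort a comparison. Telomere gels illustrate this: mouse chromosome-end fragments carry more flanking DNA than human ones, so unequal telomeres can appear identical.

Here, coculture cytokine would be the fragment length, and stimulation by shed virus the flanking DNA. A cell type that releases plenty of virus but displays little antigen could be wrongly classed as readily recognised. Unlike DNA lengths, the stimuli may not add, so subtraction is unsafe.

Cell-free virions can themselves activate a glycoprotein B CAR, and cytokines increasing with infection dose therefore cannot identify which cells it sees. I would test 50,000 T cells with purified virions alone, at zero and 0.5–8 infectious units per cell for 24 hours, including irrelevant-CAR and non-transduced controls. I would also quantify each culture's released virus by qPCR. For the comparison itself, I would stain each cell type without permeabilisation and measure its lysis, calling it recognised only if it displays antigen and is lysed more by specific CAR T cells than by controls.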